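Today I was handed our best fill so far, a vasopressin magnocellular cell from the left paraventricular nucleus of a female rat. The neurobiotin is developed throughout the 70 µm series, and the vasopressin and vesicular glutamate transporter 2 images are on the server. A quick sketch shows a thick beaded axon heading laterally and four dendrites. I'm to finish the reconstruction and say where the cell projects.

Before accepting any label on that sketch, I must follow all five processes to their ends, along with anything else leaving the soma or proximal dendrites in adjacent sections. This cell type can have two to four axon-like processes. One of those "dendrites" could run medially and then descend beside the third ventricle.

If the thick fiber curves past the fornix toward the median eminence, it's a main axon, though there could be a second. Its branches are collaterals, however near the soma they start. I'll call a separately arising fiber axon-like if it carries the transporter, holds its diameter over a long distance, or ramifies into fine strings of beads. Little beaded sprigs on dendrites get their own color and stay undecided.

Should I lose a fiber at the stria medullaris, I'll check along it and in the lateral habenula, drawing any reappearance as an inferred link. Other myelinated tracts get the same treatment.

I'll report each class separately, as minimums. Few such cells have been described, so I'll photograph every origin through focus and accept one axon if that's all I find.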